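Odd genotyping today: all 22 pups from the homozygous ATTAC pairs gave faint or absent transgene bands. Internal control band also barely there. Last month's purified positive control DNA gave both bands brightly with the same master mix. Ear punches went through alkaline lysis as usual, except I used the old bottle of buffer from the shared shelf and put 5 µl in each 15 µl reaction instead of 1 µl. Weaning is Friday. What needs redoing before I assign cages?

Probably just the PCR. Lysate made up a third of each reaction, and inhibition would explain why both bands failed while purified DNA worked.

Check that the lysates were neutralized, then test four at 1 µl, both neat and diluted 1:10, alongside positive and water controls. Include a tube of positive DNA plus 1 µl lysate. If the bands return, rerun all 22 that way.

If only the purified and spiked controls amplify, suspect the old buffer. Take new punches into 75 µl fresh 25 mM NaOH with 0.2 mM EDTA, heat at 95°C for 45 minutes, and neutralize with 75 µl of 40 mM Tris-HCl.

Confirmed homozygous parents should give only homozygous pups, so wean on Friday by sex and ear mark, even if results are pending.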